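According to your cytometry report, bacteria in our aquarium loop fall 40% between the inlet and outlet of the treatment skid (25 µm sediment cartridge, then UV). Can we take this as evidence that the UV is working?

No. UV damages DNA but leaves cells intact, so they still count in cytometry straight afterwards, usually even with a live/dead stain. The drop more likely comes from the cartridge trapping bacteria. It removes those on particles, and despite the 25 µm rating, its fibres may catch many free cells too. Cytometry counts just before and after the cartridge will show how much it takes out.

To test the UV, take triplicate samples at the inlet, between cartridge and UV, and at the outlet, with the lamp on and then off at normal flow. Plate tenfold dilutions promptly on marine agar (R2A for freshwater) and incubate for five to seven days near tank temperature. Keep samples and plates dark, because light lets bacteria repair the damage.

A working unit should typically cut colony counts by 90% or more across the lamp. If it doesn't, clean the quartz sleeve, check the flow against its rating, and replace any lamp over a year old.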